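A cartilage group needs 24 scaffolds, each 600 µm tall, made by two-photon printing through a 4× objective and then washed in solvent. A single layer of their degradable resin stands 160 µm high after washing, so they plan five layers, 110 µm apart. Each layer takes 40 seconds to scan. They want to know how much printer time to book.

**1. Is 80 minutes a sound estimate?**

Probably not. Multiplying 24 × 5 × 40 seconds assumes that overlapping layers withstand washing. With these optics, single-layer height can suggest a spacing about five times too wide, leaving scaffolds short, warped or absent. Weakly cured voxel margins are the likely, though unproven, cause.

**2. What must be measured before booking?**

The group needs the spacing that a tall stack tolerates, which varies with resin and optics. They should print 600 µm blocks at spacings of 10–110 µm, at several powers and speeds, keeping their production line spacing and substrate treatment. After the usual wash, they should image the blocks sideways and take the widest spacing that reliably preserves shape and design height.

**3. How does that change the booking?**

Scanning time is 24 × layers per scaffold × time per layer. If the limit were 25 µm, about 24 layers would mean nearly six and a half hours, plus overheads. Faster scanning can shorten this, provided the blocks still survive. Extra power or slower scanning should not be expected to save the five-layer plan.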